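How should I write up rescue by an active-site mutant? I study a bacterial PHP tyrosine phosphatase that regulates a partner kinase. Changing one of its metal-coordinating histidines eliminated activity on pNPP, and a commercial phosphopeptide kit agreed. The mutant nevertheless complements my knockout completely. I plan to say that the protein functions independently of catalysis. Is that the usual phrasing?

That claim requires a mutant that is inactive on the kinase, which you haven't measured. Losing a metal-binding histidine can erase activity on small substrates while leaving endpoint dephosphorylation of the partner looking normal. Your kit shares pNPP's blind spot. Nobody knows whether this is common, so check your own protein.

Mix 5 µg of autophosphorylated kinase domain with 5 µg of phosphatase in 50 µl containing 1 mM manganese chloride at pH 8. Leave it for two hours at 37°C. Get wild type working first, as pH 7 may give almost nothing, and include tubes with EDTA and without enzyme. Blot for phosphotyrosine and total kinase, take their ratio, and divide by the ratio without enzyme. A dead mutant stays around one.

I'd also substitute alanine for the catalytic arginine in motif III, your best bet for passing this test. Repeat the complementation with whichever mutant passes, confirming expression and folding. Keep your sentence if it rescues and the kinase remains hyperphosphorylated in cells. If it doesn't rescue, your phenotype probably needs catalysis after all.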